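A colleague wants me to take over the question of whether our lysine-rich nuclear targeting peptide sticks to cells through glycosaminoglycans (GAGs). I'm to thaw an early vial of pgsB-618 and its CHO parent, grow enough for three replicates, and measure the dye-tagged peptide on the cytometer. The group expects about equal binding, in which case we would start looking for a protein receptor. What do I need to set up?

First I must stain both cultures for heparan sulfate (HS), at the same passage as each replicate. I'll rest the cells for an hour after trypsin, then use an anti-HS antibody, with a viability dye and a tube given secondary alone. I want a positive parent and a mutant histogram that is negative throughout. With that, the planned comparison stands.

Why not trust an early vial? One stock of this line is known to harbour HS-positive cells that can go from a minority to nearly the whole flask in two weeks. Ours may be fine, but equal binding is exactly what that would mimic. If a share f behaves like the parent, I retain only (1 − f) of the gap between means, and we could chase a receptor for nothing.

For a mixed culture, either a verified replacement or subcloning will do. To subclone, I'd plate 0.5–1 cell per well, check under the microscope for single colonies, and stain around twenty. I'd bank a negative and a positive clone straight away, though clones can hold steady for months.

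Next I'd bind peptide to that pair on ice and run them on the cytometer. From each median I'd remove that clone's unstained median, then take positive minus negative. I expect more on the positive clone and a remainder on the negative. I can't assign the difference to HS alone, because chondroitin and dermatan sulfate are lost too, my antibody doesn't report them, and clones can have other quirks.

For support, I'll give 100,000 cells 0.24 nmol peptide together with heparin (0.3–3 µg) or HS (1–3 µg). Both cut a strong binder's signal, whereas unsulfated hyaluronan doesn't, though its size and backbone differ as well. A weak GAG binder might show no clear inhibition.

I'll order the antibody today and hold the receptor search until I have binding data from a verified control.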